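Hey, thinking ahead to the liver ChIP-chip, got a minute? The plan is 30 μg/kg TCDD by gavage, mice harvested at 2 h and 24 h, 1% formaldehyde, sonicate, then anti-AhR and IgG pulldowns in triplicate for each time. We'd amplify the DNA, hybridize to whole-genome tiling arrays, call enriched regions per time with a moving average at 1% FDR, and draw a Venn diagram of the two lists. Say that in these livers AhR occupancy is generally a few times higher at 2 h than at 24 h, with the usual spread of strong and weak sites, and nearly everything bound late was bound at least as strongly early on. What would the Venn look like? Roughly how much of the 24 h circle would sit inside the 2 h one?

Each list is the set of sites whose signal clears the array noise, and with the same antibody, replication and analysis, that bar should be broadly similar at both times. At 2 h, strong sites and plenty of middling ones will clear it. Cut occupancy a few-fold and mostly just the strong ones remain. Since weak sites usually far outnumber strong ones, the list could shrink by more than the occupancy does.

The thing I'd wonder about with any Venn is whether a strict cutoff splits shared sites between the lists, making some look unique to 24 h. That happens a lot when two conditions have similar signal, because borderline sites fall on either side by chance. Here, though, a site that only just passes at 24 h typically had a few times more occupancy at 2 h, which puts it comfortably over the line. To miss it early, you'd need a large downward error across triplicates, or it would have to be one of the minority bound about equally at both times and also near the threshold. The weak shared sites that the cutoff loses will mainly land in the 2 h-only area or in neither circle, so they hardly affect the fraction you're asking about.

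That leaves a thin 24 h-only sliver, made up of false calls at around 1% of that list, some borderline sites and the rare site that really is stronger late. Count overlapping intervals as shared, since their boundaries will shift a little.

I'd expect a big 2 h circle with a much smaller 24 h circle almost entirely inside it. As a rough estimate, 90% or more of the 24 h regions should also be on the 2 h list.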